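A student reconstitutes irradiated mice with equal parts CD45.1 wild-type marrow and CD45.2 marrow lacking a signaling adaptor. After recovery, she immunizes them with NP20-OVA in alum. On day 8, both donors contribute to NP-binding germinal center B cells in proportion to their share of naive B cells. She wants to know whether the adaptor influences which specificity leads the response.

**1. Do these chimeras rule out a role?**

No. At roughly 17 or more NP per OVA, avidity lets NP binders overwhelm OVA binders, leaving dominance almost no room to grow. Chimeras also test mutant cells against wild-type cells, which differs from testing one specificity against another.

**2. What should she run instead?**

Above all, she should lower the hapten density. She should pilot conjugates near NP3 and NP9 in wild-type mice, keeping one where OVA leads and one where NP leads, with both populations measurable. She then gives each to separate knockout and control groups and stains day 8 germinal center cells with NP-PE and OVA tetramers, in parallel tubes if both carry PE. For every mouse, she divides the normally dominant frequency by the subdominant one.

**3. Which outcome would suggest that the adaptor restrains dominance?**

Knockouts should lean further toward OVA with NP3 and further toward NP with NP9. Leaning toward NP both times suggests a repertoire or antigen-specific effect. B cell-specific deletion can then test whether the effect is intrinsic.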